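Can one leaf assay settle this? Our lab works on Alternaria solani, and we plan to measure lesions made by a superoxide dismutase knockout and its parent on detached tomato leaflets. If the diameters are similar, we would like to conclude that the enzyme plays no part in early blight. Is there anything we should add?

You could end up dismissing an enzyme that matters on a growing plant. In Botrytis cinerea B05.10, detached tomato largely hides sod1 defects that attached bean, Nicotiana benthamiana and Arabidopsis expose. That isn't established for Alternaria, but borrow the design as a starting point.

Inoculate both strains simultaneously on detached tomato and attached leaves of several hosts, including tomato and potato. Check when the parent's lesions become measurable, since Botrytis's 60 hours may not suit, then fit a strain × host interaction. Call the enzyme dispensable only if the attached leaves agree.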